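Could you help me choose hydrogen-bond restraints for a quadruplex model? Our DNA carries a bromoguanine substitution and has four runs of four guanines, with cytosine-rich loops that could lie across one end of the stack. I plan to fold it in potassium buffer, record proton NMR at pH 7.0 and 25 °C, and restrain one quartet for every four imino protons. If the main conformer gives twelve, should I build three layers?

Titrate the folded sample stepwise to pH 4, without reannealing, before writing any restraints. In one brominated quadruplex, a cytosine-capped quartet gives no imino signal near neutrality, so your model could end up a layer short.

Where the iminos are fullest, divide the main conformer's Hoogsteen imino area by four times its one-proton area. New aromatic peaks suggest refolding, in which case keep the acidic count out of your model. If nothing changes, restrain three layers. If the same fold, in the same proportion, gains four protons that H1–H8 NOEs place in a quartet, restrain four.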